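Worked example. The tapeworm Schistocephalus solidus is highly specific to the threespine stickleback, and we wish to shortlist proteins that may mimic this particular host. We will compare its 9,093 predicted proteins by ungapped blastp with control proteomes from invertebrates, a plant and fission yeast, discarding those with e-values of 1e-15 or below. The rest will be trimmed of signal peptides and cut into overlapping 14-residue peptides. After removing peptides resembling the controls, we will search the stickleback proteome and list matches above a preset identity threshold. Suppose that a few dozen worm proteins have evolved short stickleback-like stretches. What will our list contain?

I first need to ask what these filters select for. A surviving peptide resembles stickleback more than it resembles some invertebrates, a plant and a yeast. Stickleback is the only vertebrate in the comparison, so nothing distinguishes resemblance to this fish from resemblance to fish or vertebrates generally. That matters greatly, because most stickleback proteins have close counterparts in other fish, often identical over 14 residues. An ancient motif lost from the controls could pass, as could a mimic directed at the worm's bird host.

Next I consider the background. Roughly a million peptides searched against roughly ten million positions give about 1e13 comparisons. At a threshold such as 12 of 14, ordinary random sequence would yield only a few hits, but repetitive, compositionally biased sequence matches far more readily. The controls will remove only some of it, and the remainder could easily rival a few dozen real mimics.

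I therefore expect a mixed list of broadly vertebrate-like stretches and low-complexity matches, together with some of the true mimics. Those lying within conserved proteins will have been discarded at the first step, and the survivors will not be identifiable as stickleback-specific. To shortlist for this host, I would merge overlapping hits, flag repeats, and run the same search against several comparably annotated non-host fish and a bird. I would prioritise secreted or surface proteins that match stickleback distinctly better, checking whether stickleback yields more such exclusive matches than each non-host fish does.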